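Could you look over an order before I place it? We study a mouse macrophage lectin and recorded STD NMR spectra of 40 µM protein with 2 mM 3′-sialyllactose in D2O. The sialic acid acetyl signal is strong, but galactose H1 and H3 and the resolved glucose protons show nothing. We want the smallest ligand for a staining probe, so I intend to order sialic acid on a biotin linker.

Hold the order until you have seen sialic acid bind alone. STD reports nonexchangeable protons within about 5 Å of protein protons. Galactose can bind through O4 and C6, where the nearby protons overlap, and supply roughly a third of the interface while even its linkage proton, H3, stays silent. How often this happens is unknown, so test your lectin.

Run 3′-sialyllactose, 6′-sialyllactose and 2-O-methyl-α-Neu5Ac, the methyl glycoside of sialic acid, separately at 2 mM. Use 40 µM protein, 2 s saturation and 285 K throughout. Calculate (Ioff − Ion)/Ioff from the off- and on-resonance intensities, marking overlapped protons as undetermined.

- If all three bind, sialic acid suffices, although affinities may differ.
- If only the parent binds, the probe probably needs galactose and the α2,3 linkage.
- If only the glycoside fails, suspect extra contacts that tolerate either linkage.
- If only the 6′ isomer fails, suspect a steric clash.

Confirm by competition, since tight, slowly dissociating ligands can also be silent. Report negatives as no detectable binding at 2 mM.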